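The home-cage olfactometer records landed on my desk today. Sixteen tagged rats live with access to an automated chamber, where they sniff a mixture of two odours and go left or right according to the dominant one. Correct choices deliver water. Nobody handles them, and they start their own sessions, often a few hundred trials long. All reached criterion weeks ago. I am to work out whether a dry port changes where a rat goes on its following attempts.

Starting a trial voluntarily doesn't guarantee attending to the odour. A rat could run to the same port for a while and then resume sniffing properly. Such runs would hold many of its errors, enough that a combined fit might say "repeat" when the engaged rat switches. Cutting off session ends would leave mid-session runs untouched. I need a state estimate for every trial as the basis of the main result.

1. I'll construct history columns within sessions. With right as +1 and left as −1, win_k carries the choice k trials back when it paid and err_k when it didn't, each being zero otherwise. Per rat, the model is logit P(right) = session bias + mixture terms + Σ(a_k·win_k + b_k·err_k), out to seven lags. Moving away from a dry port makes b_k negative.

2. I'll inspect the combined data for error weights that sit above zero without fading, and for more repetition after two or three straight errors than after one. Either hints at disengagement.

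3. I'll fit a GLM-HMM, giving each hidden Markov state its own logistic mixture and bias weights. Several initialisations and held-out session likelihood will select from one to four states, since left and right habits may separate. If one state suffices and step 2 is clean, the combined fit stands.

4. Engagement will mean a sharp psychometric curve and few mistakes on nearly pure odours. I'll require a posterior of 0.8, and also try 0.7 and 0.9.

5. I'll refit engaged and disengaged rows without recomputing the history columns, and tabulate both beside the combined weights, with error counts and between-rat intervals.

6. I'll redo step 2 on engaged rows, then process simulated rats that change state but have no history effects. That shows how much switching comes merely from removing runs.

I can't assume a reversal known from one task carries over to odours, so the states get fixed before I see their history weights.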